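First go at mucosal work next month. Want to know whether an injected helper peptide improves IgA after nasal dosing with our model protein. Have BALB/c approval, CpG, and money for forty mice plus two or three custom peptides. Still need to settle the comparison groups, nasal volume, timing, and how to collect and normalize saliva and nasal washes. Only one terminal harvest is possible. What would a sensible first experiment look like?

I'd use four groups of eight. Prime them subcutaneously with helper peptide plus CpG, irrelevant peptide plus CpG, CpG alone, or PBS, then give all four nasal protein plus CpG. Of the remaining mice, four get helper priming and nasal CpG alone, and four PBS throughout.

Claim improvement only if helper beats both CpG-only and irrelevant-peptide priming. An irrelevant peptide can itself lower the later antibody response, making an ineffective helper look useful. Whether yours does so for IgA is uncertain, so check it against CpG-only priming.

Choose a BALB/c class II epitope from your protein, because help needs to be linked to the antigen. If none is mapped, pool two predicted candidates and make your third peptide the control.

Prime on day 0 with 50 µg peptide and 20 µg CpG. On days 14, 21 and 28, give 10 µg protein plus 10 µg CpG under light isoflurane, using 5 µL per nostril to limit lung delivery.

Collect serum and saliva at baseline and on days 27 and 41, inducing salivation with intraperitoneal pilocarpine (about 1 mg/kg, if your approval covers it). Harvest on day 42, flushing 0.5 mL cold PBS with protease inhibitors from the trachea out through the nostrils. Practice on surplus carcasses, since blood contamination distorts results. Restimulate splenocytes with each peptide to confirm priming worked and detect any response to the control.

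Divide specific IgA by total IgA in each sample and compare log values by ANOVA with Tukey intervals, with nasal wash as the primary endpoint. Spread each group across cages. Day 27 saliva may reveal an early advantage that later doses hide.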